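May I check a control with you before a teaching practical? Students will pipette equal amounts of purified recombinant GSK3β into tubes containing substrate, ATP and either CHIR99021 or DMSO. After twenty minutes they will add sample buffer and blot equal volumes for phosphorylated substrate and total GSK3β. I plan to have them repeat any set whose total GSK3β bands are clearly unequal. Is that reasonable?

Yes, equal bands are the right expectation. That requirement causes trouble in embryonic goose skin, where total GSK3β reads lower for days after CHIR99021 treatment. Your tubes hold a fixed amount of purified enzyme, with no cells to make or degrade it and no tissue to change in composition. Inhibiting it for twenty minutes leaves that amount the same, so unequal bands point to handling, loading or transfer. Have students judge inhibition by reduced substrate phosphorylation relative to DMSO, and keep your rule of repeating sets with mismatched enzyme bands.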